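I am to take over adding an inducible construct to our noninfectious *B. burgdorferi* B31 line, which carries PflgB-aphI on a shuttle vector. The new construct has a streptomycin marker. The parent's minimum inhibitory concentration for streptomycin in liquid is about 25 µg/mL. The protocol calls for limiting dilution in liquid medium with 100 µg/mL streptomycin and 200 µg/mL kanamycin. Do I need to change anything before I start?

The kanamycin cassette makes me pause. I remember that B31 carrying it on a plasmid can grow in liquid at the standard 40 µg/mL gentamicin, and that the cassette itself is the best guess as to why. If I were bringing in a gentamicin marker, I would titrate that drug against this parent and be ready to try 80 µg/mL or more.

But I am selecting with streptomycin, and I already have the number that matters for this very parent. About 25 µg/mL stops it. The protocol's 100 µg/mL is four times that, so untransformed cells should not grow in my wells. How well they withstand gentamicin is irrelevant, since they will never meet it.

That leaves the normal housekeeping. I will carry an aliquot without DNA through the selection and check the clones I pick by PCR, as I would for any transformation. I see nothing that calls for another dose series. I will make the medium with 100 µg/mL streptomycin and 200 µg/mL kanamycin and follow the protocol.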